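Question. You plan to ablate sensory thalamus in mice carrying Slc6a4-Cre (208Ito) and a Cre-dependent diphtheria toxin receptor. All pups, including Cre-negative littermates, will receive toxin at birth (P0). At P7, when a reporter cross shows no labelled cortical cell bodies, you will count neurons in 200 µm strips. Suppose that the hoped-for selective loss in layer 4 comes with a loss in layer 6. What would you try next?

Model answer. General toxicity cannot explain the difference, because the controls receive toxin too.

The weaker link is that the driver's specificity is judged at one age and relied on at another. An identifier that seems exclusive on limited inspection often covers other populations, whose behaviour is then credited to the intended one. Standard bacterial typing, for instance, reads only seven genes, so a mouse's resident staphylococci can pass for the strain that the experimenter introduced.

Here the unnoticed population would be cortical cells carrying the receptor, whose death would be misread as dependence on the thalamus. This driver does weakly label layer 6 at P0. Although recombination is permanent, the label is gone by P7, for unknown reasons. Toxin at birth removes about half of the layer's Tbr1-positive neurons, probably directly.

A negative endpoint reporter therefore does not show that cells escape ablation. I would map the reporter at P0, treating even faint cells as possible targets. I would then stain for dying cells and microglia daily through P7, because deep-layer death peaks at P5–P6 and has almost subsided a day later. Finally, I would electroporate the receptor into thalamus and layer 6 separately, attributing the layer 4 deficit to the thalamus if only the thalamic lesion reproduces it.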